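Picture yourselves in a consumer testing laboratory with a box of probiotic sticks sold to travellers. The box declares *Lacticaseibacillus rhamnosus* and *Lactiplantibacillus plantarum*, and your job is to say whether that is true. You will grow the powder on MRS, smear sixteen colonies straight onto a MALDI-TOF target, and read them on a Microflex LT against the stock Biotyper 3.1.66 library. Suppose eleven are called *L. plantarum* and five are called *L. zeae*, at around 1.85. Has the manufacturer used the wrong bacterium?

What catches a specialist's eye is the name *L. zeae*, at a score between 1.700 and 1.999, from a box that promises *L. rhamnosus*. With this instrument and library, that is just how some directly spotted *L. rhamnosus* isolates from supplements come back.

You might look down the best matches, see no *L. rhamnosus*, and cross it off. But these isolates miss their own species even though the library holds many spectra for it. The similar protein profiles of the two species may play a part, although the cause is unsettled. Accept the top match and you will probably accuse the manufacturer wrongly. Retreat to the genus and you have not checked the label at all.

So regard the five as probable *L. rhamnosus*. Restreak them, extract DNA, and begin with a PCR using PrI/RhaII, primers that amplify *L. rhamnosus* and not *L. zeae*, alongside positive and negative controls. Expect nearly all to amplify. Confirm those with a second species-specific PCR, because 16S sequencing separates these relatives unreliably, and report both declared species as found.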